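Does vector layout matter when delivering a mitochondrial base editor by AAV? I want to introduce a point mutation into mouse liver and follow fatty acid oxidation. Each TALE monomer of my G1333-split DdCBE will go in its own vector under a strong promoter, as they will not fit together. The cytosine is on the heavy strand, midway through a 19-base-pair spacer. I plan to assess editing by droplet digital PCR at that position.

Yes. Start with G1333-C on the light-strand TALE and G1333-N on the heavy-strand one. In mouse 3T3 cells, a central cytosine edits better with the C-terminal half on the opposite strand, possibly through the way the rejoined enzyme meets the helix. Before packaging, transfect both arrangements into mouse liver cells and sequence the target a week later.

Then consider expression. Strong expression in 3T3 cells drives edits all around the mitochondrial genome, and your droplet assay would see none of them. T2A linkage reduces these but needs a single vector, so use the other remedy: insert the 3′K19 hammerhead ribozyme between each monomer's stop codon and polyadenylation signal. After transient transfection, the ribozyme brings off-targets to about 1.5 times background or less and costs two- to threefold at the target.

Months of AAV expression could shift that balance. Sequence whole liver mitochondrial genomes at your intended endpoint from untreated mice and pilots given each version. If the ribozyme lowers both the mean and the worst off-target site, and target editing suffices, use it for the main cohort.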